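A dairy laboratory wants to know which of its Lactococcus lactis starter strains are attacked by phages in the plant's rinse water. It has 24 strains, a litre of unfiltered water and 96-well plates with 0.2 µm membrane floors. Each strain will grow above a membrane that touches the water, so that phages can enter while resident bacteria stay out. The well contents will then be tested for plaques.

The decisive step is to close every well with adhesive PCR film. Under a loose lid, wells lose liquid even while touching the water, so broth gives lower titres and soft agar may give nothing. Phages cross the membrane without evaporation to pull them upward.

Remove the underdrain and seed each strain in both broth and 0.5% agar, with 1 mM CaCl2. Use about 10^5 CFU/mL, or more for slow growers. Press film onto every rim without loading the membranes. Rest the plate on the water in a lidded tray, wrap the joint with Parafilm, and incubate at the starter's growth temperature with gentle shaking.

To harvest, mix 100 µL of phage buffer into each agar well. Spin all enrichments through a fresh, intact filter plate at 2,000 × g for 10 minutes, and assay the filtrates.

The evidence for sealing is narrow, so first try water spiked with a known phage at 10^6 PFU/mL. Well titre divided by reservoir titre should approach one without hosts and greatly exceed one with them. If wells shrink, repair the seal before trusting any negative.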